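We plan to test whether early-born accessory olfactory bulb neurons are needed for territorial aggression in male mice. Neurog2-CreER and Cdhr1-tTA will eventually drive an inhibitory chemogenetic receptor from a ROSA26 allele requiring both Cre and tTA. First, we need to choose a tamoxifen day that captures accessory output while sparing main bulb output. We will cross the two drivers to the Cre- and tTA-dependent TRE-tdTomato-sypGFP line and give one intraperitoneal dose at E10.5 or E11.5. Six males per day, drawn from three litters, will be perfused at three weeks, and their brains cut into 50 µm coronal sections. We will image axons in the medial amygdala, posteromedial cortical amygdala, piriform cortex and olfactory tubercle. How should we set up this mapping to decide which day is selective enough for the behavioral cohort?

My first thought is to choose the day with the best ratio of amygdala to piriform labeling. Accessory output neurons tend to be born early, favoring E10.5, but main bulb mitral cells overlap with them in birthdate. They are also far more numerous, so a small labeled fraction could rival the entire accessory contribution. An earlier dose might improve purity yet capture too few accessory neurons to affect aggression. I therefore need coverage as well as selectivity.

Could the target regions mislead me? The medial amygdala receives some main bulb input, making the posteromedial cortical amygdala the cleaner accessory readout. Accessory axons also pass beside piriform cortex, but sypGFP lets me distinguish boutons from passing fibers. Three weeks is late enough for these projections to be established, and three litters per day should reveal a large difference, provided I compare litters.

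What I cannot dismiss is that the mapping and behavioral animals carry different responder alleles. A tamoxifen pulse gives a brief period of Cre activity, and the fraction of cells recombining before it fades depends on the target locus. Expression from tTA-dependent transgenes can also be mosaic. If the ROSA26 allele responds more readily, it could recruit main bulb cells that this reporter misses. More efficient labeling would then mean less selectivity, and because main olfactory input also supports aggression, I could get a convincing but misattributed effect.

I would run the planned comparison as a screen, with a fixed dose, tightly timed matings and blinded imaging at identical settings. I would measure layer Ia bouton density in all four targets, excluding the tract, and extend the sections through the bulbs to count the labeled fraction of each output population. The provisional winner would meet preset limits, for example at least half of accessory and under 5% of main bulb output neurons, recognizing that those limits are judgments.

I expect E10.5 to be more selective, with moderate confidence, but I am unsure that either day will pass. My one precaution is to repeat the bulb counts at the winning day in a few adult males carrying the actual ROSA26 allele, staining for the receptor, before committing the behavioral cohort.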